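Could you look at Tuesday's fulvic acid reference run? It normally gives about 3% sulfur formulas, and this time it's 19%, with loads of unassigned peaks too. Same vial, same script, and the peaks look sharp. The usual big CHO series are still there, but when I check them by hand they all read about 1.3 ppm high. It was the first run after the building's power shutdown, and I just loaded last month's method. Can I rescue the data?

Yes, almost certainly. Sharp peaks with a consistent 1.3 ppm offset point to last month's calibration no longer matching the instrument after the shutdown. If your tolerance is around 1 ppm, the correct formulas fall outside it, so the script leaves peaks unassigned or picks spurious sulfur formulas.

1. Recalibrate a copy of the spectrum internally, using the CHO series you checked. Choose 50 or more strong peaks across the mass range, and open the calibrant search window to about 3 ppm so they are found.

2. Plot the residual errors against m/z. They should center on zero without a trend, ideally at 0.2 to 0.3 ppm RMS or better.

3. Rerun the script at its usual tolerance, since widening that invites more false assignments. Sulfur should return to about 3%, and the unassigned count should fall with it.

If the residuals curve, try a quadratic or segmented calibration. If they depend on peak height, compare the total signal with a good run and reacquire with shorter accumulation if it is high. Should the extra sulfur survive a good calibration and have real 34S partners, run a solvent blank and a fresh reference aliquot to look for contamination.

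Before the next samples, recalibrate the instrument and save the updated method. Anything else acquired since the shutdown needs the same check.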